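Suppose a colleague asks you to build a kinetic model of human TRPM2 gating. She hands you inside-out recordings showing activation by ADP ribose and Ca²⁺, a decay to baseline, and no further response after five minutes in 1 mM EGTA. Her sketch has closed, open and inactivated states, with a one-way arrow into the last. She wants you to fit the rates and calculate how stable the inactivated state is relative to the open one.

That stability depends on the return rate, which her wash may conceal. EGTA leaves about 1 nM Ca²⁺, and the inactivated channel appears to cling even to that. Write the return rate as k₀/(1 + [Ca²⁺]/K), where k₀ is the Ca²⁺-free rate and K is that state's apparent dissociation constant. Then request washes in 10 mM of the chelator CDTA, without Mg²⁺ or ADP ribose, to reach low picomolar Ca²⁺. Expect partial recovery. The evidence is qualitative, so check against equal EGTA washes, and withhold a stability value until the return rate is constrained.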